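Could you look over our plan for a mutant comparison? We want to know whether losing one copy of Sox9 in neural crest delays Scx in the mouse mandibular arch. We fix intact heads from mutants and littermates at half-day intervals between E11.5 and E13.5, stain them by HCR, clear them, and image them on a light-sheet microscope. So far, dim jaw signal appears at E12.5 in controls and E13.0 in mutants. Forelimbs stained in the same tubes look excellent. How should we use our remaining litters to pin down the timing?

Use those litters for HCR on fresh-frozen sections, and date Scx in both genotypes from the slides. Fixed whole heads can miss faint early expression in facial mesenchyme. A mutant that starts on time but makes less RNA could therefore look delayed. Clearing and light-sheet imaging cannot recover transcripts that were never labeled, and neither bright forelimbs nor extra probe would show that a blank jaw is truly negative.

1. Dissect rapidly in cold RNase-free PBS, stage by morphology, and save tissue for genotyping.
2. Put each unfixed head in OCT, freeze it at once on dry ice, and keep it at −80°C.
3. Collect serial 12–20 µm sections across the entire arch on charged slides.
4. Fix the slides in cold 4% paraformaldehyde for about 15 minutes.
5. Give them five minutes each in 50%, 70%, 100%, and fresh 100% ethanol, then rinse in PBS. Leave out protease at first.
6. Prehybridize at 37°C for 10–30 minutes and add probes at 4–16 nM, choosing the concentration by signal over background in the youngest positive jaw. Hybridize, wash, and amplify as usual.
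7. Image Scx in a low-autofluorescence channel, using identical confocal settings for both genotypes.
8. Accept signal only if it exceeds no-probe controls in adjacent sections and several embryos.

Include every stage that looked blank by light sheet, and go younger until the sections are negative too. If your youngest sample is positive, write "at or before" that stage. Name the preparation alongside each onset. Should both genotypes turn positive together, you have not resolved a delay.

The evidence for this problem is narrow and qualitative, so compare both preparations in stage-matched controls to see how much it matters in your hands. Keep the light-sheet volumes for describing later anatomy.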